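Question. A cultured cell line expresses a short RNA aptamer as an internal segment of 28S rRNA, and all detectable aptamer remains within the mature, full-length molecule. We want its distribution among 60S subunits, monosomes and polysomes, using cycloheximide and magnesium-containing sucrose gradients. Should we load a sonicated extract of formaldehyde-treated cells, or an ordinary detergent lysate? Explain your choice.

Model answer. The experiment infers association from what stays together during a separation. Such procedures can shed loosely bound components, which then seem never to have been attached. A labile noncoding RNA can run free of perfectly good polysomes for this reason, and retaining it can take about 2% formaldehyde for 10 minutes at room temperature, followed by sonication.

That loss, however, requires a contact that can dissociate. This aptamer is covalently continuous with the large subunit's main structural RNA, so it goes wherever that RNA goes. Cross-linking would broaden the peaks and hinder lysis without retaining anything more.

Choose the ordinary lysate. Keep cycloheximide and magnesium present, lyse in the cold, separate on 10–50% sucrose, and report the aptamer signal under each peak as a share of the total.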